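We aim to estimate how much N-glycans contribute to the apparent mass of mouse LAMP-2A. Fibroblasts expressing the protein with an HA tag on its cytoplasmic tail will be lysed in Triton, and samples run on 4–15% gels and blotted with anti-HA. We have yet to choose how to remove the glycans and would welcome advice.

Any treatment ahead of detection raises the question of whether the product keeps the feature being detected. Forms without it go uncounted, as when DNA markers for European livestock staphylococci miss an animal lineage in China. For mouse LAMP-2, GL2A7 can show an empty lane after PNGase F, probably because its epitope depends on glycosylation. Labs report mixed outcomes, so that clone needs testing on digested protein before use for sizing.

Such a loss requires a binding site that digestion can change. Yours is a short, unglycosylated peptide on the tail, identical before and after treatment.

Use ordinary PNGase F digestion. Denature the lysate, incubate matched portions with and without enzyme, and probe with anti-HA. Expect the broad mature band to fall to roughly 40–50 kDa, and report the difference.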